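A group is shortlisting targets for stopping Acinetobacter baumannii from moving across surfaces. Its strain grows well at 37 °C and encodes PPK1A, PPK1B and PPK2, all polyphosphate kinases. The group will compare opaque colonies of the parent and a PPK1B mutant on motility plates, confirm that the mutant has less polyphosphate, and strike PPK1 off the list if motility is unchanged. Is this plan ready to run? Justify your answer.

Model answer. The plan removes one member of an enzyme family and passes judgement on the whole family, using a drop in product as proof that the test was fair. Such a drop shows only that the missing enzyme helps to fill the bulk pool. A second copy can add little to that pool and still control a behaviour.

Here the mutant retains PPK1A. It could lose polyphosphate and move normally, and the group would discard a target whose inhibition might have worked.

The plan is therefore not ready. In A. baumannii, losing PPK1B can lower polyphosphate while sparing motility and biofilm, whereas losing PPK1A can reduce both behaviours with no significant change in polyphosphate. The reason is unknown and results from other laboratories are mixed, so the group must check its own strain.

It should add PPK1A and PPK2 mutants, all opaque and matched for passage, and measure polyphosphate and motility separately in each. A mutant with normal polyphosphate stays in the experiment. Any motility defect should be confirmed by complementation. If no single mutant has one, combined mutants must be tested before PPK1 comes off the list.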